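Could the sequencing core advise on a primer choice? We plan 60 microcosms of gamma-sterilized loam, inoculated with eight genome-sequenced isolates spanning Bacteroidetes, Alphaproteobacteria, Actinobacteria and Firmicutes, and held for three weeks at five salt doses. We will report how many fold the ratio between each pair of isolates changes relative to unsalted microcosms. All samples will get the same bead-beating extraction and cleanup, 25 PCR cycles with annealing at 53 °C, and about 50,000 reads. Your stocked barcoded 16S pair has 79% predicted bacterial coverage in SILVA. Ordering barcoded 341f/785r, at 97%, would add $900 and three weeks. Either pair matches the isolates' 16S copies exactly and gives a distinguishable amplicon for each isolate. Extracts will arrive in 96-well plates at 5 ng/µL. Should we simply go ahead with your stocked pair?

The gap between 79% and 97% describes coverage across a database, whereas you need to detect eight known isolates. Both pairs match all of them exactly and tell them apart, so the broader coverage adds no target you care about.

Exact matches do not guarantee equal amplification, and your isolates will probably differ in 16S copy number and ease of lysis. However, you are dividing each pairwise ratio by the same ratio in unsalted soil, so any constant isolate-specific bias cancels. What could mislead you is a bias that changes with salt. Carryover into PCR is unlikely to matter after cleanup and normalization to 5 ng/µL. Salt might alter lysis, for example through sporulation, but that would happen before either primer pair saw the DNA. Likewise, 50,000 reads gives about 500 for an isolate at 1%, and new primers would not reliably rescue one that became very rare.

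The remaining assumption is that reads assigned to an isolate come from your inoculum. Gamma irradiation can leave amplifiable native DNA in soil. Most of it would be excluded by matching to your known sequences, and unrelated reads do not alter the ratio between two isolates. An identical native sequence, though, could put a floor under a declining isolate and understate its fold change. That is only a possibility, and broader primers would offer no protection, but it is cheap to see directly.

Yes, go ahead with our stocked pair, and include an extract of uninoculated sterilized loam on the plate. I am very confident that the extra $900 and three weeks would not materially improve the comparisons you plan to report.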